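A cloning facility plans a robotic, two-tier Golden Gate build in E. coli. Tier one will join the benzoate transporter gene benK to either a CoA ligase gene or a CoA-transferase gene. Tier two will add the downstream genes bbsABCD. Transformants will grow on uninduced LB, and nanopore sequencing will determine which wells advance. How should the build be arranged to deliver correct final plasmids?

The usual hierarchy verifies small modules before enlarging them, which wrongly assumes that every part of an obtainable plasmid is itself obtainable.

Consider what a correct sequencing result requires. The DNA must join properly, and its host must then grow into a colony. Thus the yield of correct clones equals the number of correct transformants multiplied by their chance of growing with the plasmid intact.

For BenK plus either activating enzyme, that yield is nil in E. coli on rich medium without added benzoate, although the single genes clone. Growth is the likely failing term, through CoA becoming trapped as benzoyl-CoA. With consuming enzymes included, both combinations are recoverable. It follows that tier one can block a buildable tier two, so the tiers should be merged.

This behavior is known from one cloning system. To check it on the robot's backbone, run both designs with identical vector, competent cells and uninduced LB, and compare correct clones divided by clones sequenced.

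Program benK, the activating gene and bbsABCD into one reaction. Release sequence-correct clones that form the thioester and are slowed by benzoate more than transporter-free controls.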